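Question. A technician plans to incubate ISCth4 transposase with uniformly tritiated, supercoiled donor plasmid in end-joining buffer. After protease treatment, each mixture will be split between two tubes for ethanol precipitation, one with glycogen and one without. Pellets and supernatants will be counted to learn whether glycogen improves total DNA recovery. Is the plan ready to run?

Model answer. The plan pairs an enzyme with a substrate form better suited to another of its steps, which can suppress the product. ISCth4 favours supercoiled integration targets but forms detectable Figure-eight junctions only on linearized donor, possibly because supercoils hinder bending. Anyone seeking junctions should cut the donor first.

Joining may well be suppressed here, but that matters only if the measurement depends on junctions. These counts report all the DNA, joined or not, and both tubes receive the same mixture.

The plan is therefore ready with the supercoiled donor. The technician should split each mixture equally, precipitate both halves, and compare the fraction of total counts in each pellet.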